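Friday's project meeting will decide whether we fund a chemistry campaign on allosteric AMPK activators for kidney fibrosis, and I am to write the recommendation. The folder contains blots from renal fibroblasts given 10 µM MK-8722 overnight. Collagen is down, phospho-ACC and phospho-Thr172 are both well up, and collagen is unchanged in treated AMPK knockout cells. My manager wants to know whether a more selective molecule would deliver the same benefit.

The natural first move is to cite the knockout and recommend funding. But 10 µM MK-8722 can depress mitochondrial respiration, and the resulting AMP also works through AMPK. The knockout would look the same either way. If the collagen effect needs that stress, our chemists could lose it by making a cleaner molecule.

So the recommendation depends on a dose series. I will request 0.1, 0.3, 1, 3 and 10 µM under the same overnight conditions, with phenformin as a stress reference. From the blots, I will identify the smallest dose that strongly phosphorylates ACC and raptor while leaving Thr172 close to vehicle. That is probably 1 µM or below, but the guidance comes from short treatments of other cells.

Does collagen fall at that dose? If so, the campaign has support. If it falls only once Thr172 climbs, I will suspect stress and ask for oxygen consumption measurements, since the drug can also shield Thr172 from phosphatases. On Friday I will advise holding the funds until we know.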